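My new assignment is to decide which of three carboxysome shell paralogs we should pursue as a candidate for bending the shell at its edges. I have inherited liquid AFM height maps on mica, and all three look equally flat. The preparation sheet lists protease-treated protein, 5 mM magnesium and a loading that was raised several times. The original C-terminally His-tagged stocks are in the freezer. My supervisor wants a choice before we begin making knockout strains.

The choice depends on whether these proteins were free to bend, and I doubt that they were. The magnesium and rising loads suggest that they stopped sticking once the tags were cut. Direct adhesion could have flattened a curved paralog until it resembled the others. My most useful move is to image the frozen stocks, whose flexible cationic tags can hold a sheet just above the negative mica.

First, I will keep each tag, linker and protease site intact. I will locate the tagged face on each structure, since it will probably point down.

Second, I will use MES at pH 6.5 without divalent cations. Histidines gain charge below pH 7, and sulfonate or phosphate buffers favour extended curved assemblies of these proteins.

Third, I will deposit 50–100 ng, aiming for islands with bare mica as my height reference. Coverage can rise abruptly. If the surface stays empty, I will drop half a pH unit or add a little protein before considering magnesium.

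Fourth, I will rescan for up to about an hour, adjusting time and monovalent salt as needed. I will skip glutaraldehyde, which can disrupt sheets, and analyse scans separately because patches remodel.

Fifth, I will compare layer height with structural thickness, expecting roughly an extra nanometre if the layer is tethered. Cross-sections will give each patch's slope as arctan(rim rise / horizontal distance). Relief far below one protein thickness argues against stacking, and bending in isolated islands argues against crowding.

Finally, I will favour a paralog that still curves with another linker or a short lysine tag, especially if an identically tagged relative stays flat. I need those controls because the evidence for flattening is narrow, and my new preparation changes tag, magnesium and loading together. All three may remain flat. If one curves, it earns a place in the genetic work, but its role in cells remains to be shown.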